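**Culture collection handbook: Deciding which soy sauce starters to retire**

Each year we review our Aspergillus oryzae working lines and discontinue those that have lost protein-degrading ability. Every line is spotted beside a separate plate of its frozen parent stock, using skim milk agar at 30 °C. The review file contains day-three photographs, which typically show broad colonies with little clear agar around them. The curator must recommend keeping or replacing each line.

1. Retire nothing on those photographs. Vigorous colonies can overgrow their clearing, and earlier readings may precede enzyme buildup.
2. Grow matched replicate plates of line and parent for three days at 30 °C to accumulate protease, then mark the edges.
3. **Store them wrapped at 4 °C for seven days.** Growth pauses while digestion continues, exposing the halo.
4. Check that edges stayed put and the parent cleared, since these timings are only lightly tested.
5. Compare (clearing diameter − colony diameter)/2. Halos are approximate, so confirm losses in supernatants before discarding anything.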